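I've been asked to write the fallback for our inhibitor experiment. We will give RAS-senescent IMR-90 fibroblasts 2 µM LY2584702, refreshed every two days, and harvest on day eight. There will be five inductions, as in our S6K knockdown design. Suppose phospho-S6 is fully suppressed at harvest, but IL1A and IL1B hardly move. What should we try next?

I can put aside a dead drug stock, because it wouldn't suppress the phosphorylation. What catches my attention is that our standard of success is inherited from another kind of perturbation. An inhibited protein is still in the cell, and losing one of its products says little about how closely inhibition will mimic its absence. An ordinary result can then look like a failure.

With knockdown as our yardstick and phospho-S6 as our reassurance, we could spend weeks troubleshooting, or wrongly write off S6K.

In this model, a slight cytokine response is what LY2584702 gives, even with phospho-S6 gone. Single knockdown of S6K1 or S6K2 does the reverse, lowering cytokines while the marker barely shifts. A noncatalytic role and residual activity toward other substrates are both conceivable, but I can't claim either.

So the next run should establish whether the weak response is credible. I'll put combined S6K1/2 knockdown and 25 nM Torin1 beside the drug, and check that the drug spares phospho-4EBP1 and preserves arrest. If both positive controls lower the transcripts, I'll accept the weak response. We can then resize for an assumed 20% reduction or, if that costs too much, aim for a confidence interval that excludes a large one.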